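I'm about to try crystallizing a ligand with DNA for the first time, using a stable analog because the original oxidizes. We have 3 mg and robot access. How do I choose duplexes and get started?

Start with six to eight duplexes of 8 to 12 base pairs, adapted from Protein Data Bank structures with similar ligands. Self-complementary sequences with one central binding site and GC ends are easiest. Dickerson-type dodecamers suit AT-selective minor groove binders, while intercalators often do better with hexamers or octamers. Vary length and overhangs, since the ends largely determine packing.

If stabilization removed a group that contacts DNA, the analog may prefer sites the original rejects, since one group can both favor a site and exclude others. That's hard to predict, so first compare melting shifts on the original's site and a few variants, including GC swaps if it's AT-rich. Build around the best, though a different site may not show how the original binds.

Order 1 µmol of each, HPLC purified and desalted, and confirm by UV melting that the analog binds. Anneal at about 1 mM duplex in 10 mM sodium cacodylate, pH 6.5, with 25 mM NaCl, cooling slowly from 90 °C. Then add 1.2 to 1.5 equivalents of ligand per site, keeping DMSO below 5%, and spin before dispensing. If it precipitates, mix dilute and concentrate afterward.

Set sitting drops of 100 nL plus 100 nL at 20 and 4 °C, using Natrix and a screen based on MPD, magnesium and spermine. Each plate takes only about 10 to 20 µg of ligand, so 3 mg is plenty.

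Inspect for several weeks, then optimize MPD, magnesium and spermine around any hits. If nothing grows, change the duplex before trying more screens. Test diffraction early, because handsome DNA crystals can diffract badly or contain no ligand. Molecular replacement usually works for familiar duplexes, with a 5-bromouracil version as your phasing backup.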